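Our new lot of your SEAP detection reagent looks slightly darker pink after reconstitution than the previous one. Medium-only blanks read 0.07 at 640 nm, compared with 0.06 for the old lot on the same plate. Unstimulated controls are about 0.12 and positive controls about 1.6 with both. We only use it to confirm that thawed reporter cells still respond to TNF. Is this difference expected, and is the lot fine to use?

Yes, the lot is fine to use. Slight differences in shade after reconstitution are normal for this kind of reagent, and a blank of 0.07 against 0.06 is too small a change to matter. Your controls agree between lots on the same plate, with positives about thirteen times the unstimulated reading, which is ample for confirming a TNF response.

Carry on with your usual protocol, and note the lot number and 0.07 blank as its baseline. Store the reconstituted reagent as the datasheet directs, protected from light. If it later turns purple or blue before use, or the blank climbs steadily, make up a fresh batch.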